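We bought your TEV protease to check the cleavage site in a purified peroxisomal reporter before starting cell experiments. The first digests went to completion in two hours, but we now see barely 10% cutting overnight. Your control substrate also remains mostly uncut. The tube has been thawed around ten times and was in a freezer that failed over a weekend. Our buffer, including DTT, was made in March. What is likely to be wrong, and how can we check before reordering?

The most likely cause is that the protease lost activity during the freezer failure, with repeated thawing adding to the damage. Oxidised DTT is the other candidate, because TEV is a cysteine protease and DTT in solution deteriorates over days to weeks. Since the control also fails and your reporter cut well before, your cleavage site is unlikely to be at fault.

To separate the two, make fresh 50 mM Tris at pH 8.0 with 0.5 mM EDTA and 1 mM DTT dissolved from powder that day. Digest the control substrate in old and fresh buffer side by side, using your original enzyme amount, and include a no-enzyme sample. Incubate at 30 °C and run samples on SDS-PAGE after two hours and overnight. If you can borrow working TEV, test it in both buffers too.

If fresh buffer restores cutting, simply replace the buffer. If cutting stays poor, the enzyme needs replacing. With partial recovery, five to ten times more enzyme overnight may tide you over, although your first complete digests already show that the site is cleavable, so the cell work need not wait.

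Store any replacement in single-use aliquots at the datasheet temperature, and add DTT on the day from frozen 1 M aliquots. If a new tube also fails, send us the lot number and gel image.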